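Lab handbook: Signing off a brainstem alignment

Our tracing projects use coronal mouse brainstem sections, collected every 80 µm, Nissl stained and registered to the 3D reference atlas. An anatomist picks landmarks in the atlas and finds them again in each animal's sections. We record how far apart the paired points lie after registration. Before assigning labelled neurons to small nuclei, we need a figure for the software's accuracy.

Each distance arises from two acts: a person places a mark, and software maps it. Her error can be several times the software's, and marking again won't expose a consistently wrong choice.

1. Reslice the atlas at our usual tilt and spacing. Rotate, shift and realistically warp the slices, and alter their contrast. Save every transform, because these give the true section-to-atlas mapping, G.
2. Register this stack with unchanged settings, so that the estimate, T, reflects normal use.
3. Have the anatomist mark about 20 landmarks on the unregistered stack, blind. She chooses the sections, since that choice contributes error.
4. For atlas landmark a, true stack position s and mark h, calculate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|. This separates person from program.
5. Report all three in micrometres beside the real distances, labelled as combined error. Real distances resembling annotator error probably reflect her limit.
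6. Call the algorithm figure optimistic, because simulated slices are untorn and share the atlas's anatomy.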